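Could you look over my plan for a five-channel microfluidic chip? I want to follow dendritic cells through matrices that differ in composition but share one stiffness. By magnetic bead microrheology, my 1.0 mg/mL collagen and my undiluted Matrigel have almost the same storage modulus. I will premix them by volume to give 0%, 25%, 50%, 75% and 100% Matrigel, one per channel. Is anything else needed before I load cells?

Most people would probe the two end channels and assign that modulus to the three between them. However, premixing dilutes both networks, and halving collagen cuts its storage modulus, G′, roughly four- to eightfold. Matrigel may also disrupt fibril connections while being too dilute to compensate. Expect the 25% channel to hold its stiffness and the 50% and 75% channels to be softer than either end.

Load cell-free chips first, using one Matrigel lot, and gel them at 37 °C. Measure at least three preparations of every blend at identical settings, choosing beads larger than the pores and far from the walls. Compare fibril length and branching by confocal reflection with collagen diluted equally in buffer. Evidence for the pattern is narrow, so let these measurements locate your own dip.

In any softened channel, migration reflects ligands, stiffness and connectivity together. To avoid thinning the collagen, use a stronger stock to keep it at 1.0 mg/mL in each blend. Then probe again, because those gels could be stiffer.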